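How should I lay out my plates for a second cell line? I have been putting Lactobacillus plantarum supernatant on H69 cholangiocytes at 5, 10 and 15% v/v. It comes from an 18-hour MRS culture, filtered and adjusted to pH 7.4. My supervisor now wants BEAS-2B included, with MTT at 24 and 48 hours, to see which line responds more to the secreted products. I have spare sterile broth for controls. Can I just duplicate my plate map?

Change the doses first. MRS by itself can halve the BEAS-2B signal at around 3% in a day, roughly a tenth of what H69 requires. Even your lowest dose could mostly measure broth damage. Neutralising won't prevent that, and ratios to badly injured controls are unreliable.

1. Add 80 µL of pH-matched sterile broth to 1,920 µL of medium for 4%. Serially transfer 1 mL into 1 mL until you reach 0.0625%. Do the same with supernatant.
2. Run these on both lines, adding doses towards 40% for H69.
3. Compute 100 × (treated − blank)/(untreated − blank). Each line's ceiling is the highest broth dose retaining about 90% viability. Find it separately at 48 hours, when tolerance will probably be lower.
4. Compare the lines only at doses within both ceilings, dividing supernatant viability by matched broth viability. Also plot both curves against untreated cells. If they overlap, you haven't shown toxicity beyond the broth's.

Your shared range may end below 1%. The evidence for these figures is narrow, so trust a titration in your own medium and at your own seeding density.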